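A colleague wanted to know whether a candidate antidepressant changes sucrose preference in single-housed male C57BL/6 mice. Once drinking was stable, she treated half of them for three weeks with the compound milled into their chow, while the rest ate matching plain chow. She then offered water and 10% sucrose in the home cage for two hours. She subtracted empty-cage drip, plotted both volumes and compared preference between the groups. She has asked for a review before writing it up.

Her analysis is appropriate. Short drug tests of this kind can mislead when mice receive an unfamiliar intraperitoneal injection just before the bottles go on. Even saline can make well-handled animals drink extra water, which lowers preference while sucrose intake hardly moves. Such experiments need vehicle injections on consecutive days until water intake settles.

Her mice ate their dose. No injection preceded the session, so there is no injection response to habituate, and two weeks of saline would only add a needless procedure.

She should keep calculating preference for each mouse as 100 × sucrose / (sucrose + water), using the drip-corrected volumes, and report the difference between diets with its confidence interval. The plain-chow group is the right control. Her plots of the separate volumes belong beside the percentages, because a claim of reduced reward needs more than a lower ratio. If the treated mice drink differently from either bottle, she can report that as an effect of the medicated diet. The write-up can go ahead.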